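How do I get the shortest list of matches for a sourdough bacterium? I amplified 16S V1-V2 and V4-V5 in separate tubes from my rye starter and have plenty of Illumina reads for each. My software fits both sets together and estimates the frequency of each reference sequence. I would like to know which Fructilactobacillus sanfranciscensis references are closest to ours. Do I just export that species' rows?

First rerun the whole community from each region alone, with identical settings. The combined fit models read counts instead of intersecting lists, so PCR bias and sequencing errors can add references. Combining helps on average, but limited evidence suggests that a sizable minority of species resolve better from one region.

In all three runs, gather every F. sanfranciscensis group, split each group's frequency equally among its members, and rescale to proportions p summing to one. Report each run's effective candidate count, exp(−Σ p ln p). Export the lowest-scoring list as provisional, and check it against both regions' reads.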